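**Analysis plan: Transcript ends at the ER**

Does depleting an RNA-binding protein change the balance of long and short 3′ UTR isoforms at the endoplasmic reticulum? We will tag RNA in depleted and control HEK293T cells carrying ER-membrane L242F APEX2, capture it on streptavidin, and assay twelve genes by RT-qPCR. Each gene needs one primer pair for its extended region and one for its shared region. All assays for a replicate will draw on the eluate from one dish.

**Input.** Each isoform estimate is a ratio of two measurements, and it becomes noisy when either rests on few molecules. RNA recovery therefore comes first. The customary 0.5 mM biotin-phenol, taken from protein work, limits recovery in these cells. Biotin-phenol at 5 mM yields more but adds substantial off-target RNA, which would mix transcripts from elsewhere into our ER estimates. Biotin-aniline at 5 mM increases recovery without that substantial addition.

**Estimation.** For each gene and dish, we will subtract the extended-region Ct from the shared-region Ct. With amplification efficiencies near 100%, the depleted-minus-control difference in this value estimates the log2 change in the long isoform's share. Confidence intervals will be calculated across independent cultures.

**Sample preparation.** Peroxide exposure will be brief, since 10 seconds gives nearly the yield of a minute and maintains specificity. Both groups will receive 5 mM biotin-aniline for 30 minutes at 37°C, followed by 1 mM hydrogen peroxide for 10 seconds. We will quench three times with 10 mM sodium ascorbate, 10 mM sodium azide and 5 mM Trolox, then extract immediately in TRIzol.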